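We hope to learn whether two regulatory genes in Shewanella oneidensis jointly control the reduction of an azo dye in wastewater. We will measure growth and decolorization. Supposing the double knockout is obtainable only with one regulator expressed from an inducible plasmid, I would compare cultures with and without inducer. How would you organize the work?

Needing a plasmid to recover a mutant does not prove that the finished mutant needs it. Vibrio cholerae O395 Δhnox ΔnosP is recovered only with plasmid-borne hnox, but grows about as well as wild type after losing it. That outcome isn't established for your Shewanella pair, so begin with a curing test. Success would spare you the leaky expression that can keep uninduced cells reducing dye.

Carry the knockout and a parent containing the same vector through a few days of subculture with no antibiotic or inducer. Check some 100 colonies apiece for marker loss.

Compare whole genomes before and after, since construction can leave surprises such as the Vibrio strain's nadC deletion. For any additional lesion, restore the gene, verify expression and check growth. Also measure decolorization with only that gene deleted.

If just the parent loses the vector, or cured cells are very sick or need suppressors, use depletion and quantify the remaining protein. If they are healthy without suppressors, assay them against wild type and both single knockouts, free of antibiotic and inducer.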